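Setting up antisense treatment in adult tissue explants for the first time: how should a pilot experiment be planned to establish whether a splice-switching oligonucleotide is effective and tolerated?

Plan a small dose and time course, after confirming that the oligo works in cultured cells and that untreated explants stay healthy for about a week. Keep the tissue thin, ideally 200 to 300 µm slices on inserts, and let it recover overnight.

For a 2'-MOE phosphorothioate oligo, start with free uptake at 1, 3 and 10 µM, replenished at each feed, and harvest on days 3 and 7, or earlier for short-lived tissue. Include untreated explants, a chemistry-matched scrambled control at the top dose and, if available, a proven oligo to check delivery. Use three explants per condition, spreading anatomical regions across groups, then repeat the best dose in at least three donors.

Measure splicing by RT-PCR across the flanking exons and sequence the new product. Protein usually changes later. Judge tolerance by LDH release, histology with a cell death stain and a functional readout if you have one. Freeze and fix pieces on day 0, because culture alone can shift splicing and viability.

Take forward the lowest dose that gives a useful switch with health comparable to controls. If nothing changes, section an explant given labelled oligo. Signal confined to the rim calls for thinner slices or longer exposure, while good penetration without activity points towards trying a conjugate or delivery reagent.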